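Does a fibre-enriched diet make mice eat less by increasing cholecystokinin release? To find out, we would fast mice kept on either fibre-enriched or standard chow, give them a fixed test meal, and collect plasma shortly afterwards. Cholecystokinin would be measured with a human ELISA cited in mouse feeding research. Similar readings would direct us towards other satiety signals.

A measured difference requires three things: the animals must differ, the difference must survive collection, and the assay must register it. Equal readings count against the first only when the other two hold.

Citations do not secure those two. For the related hormone gastrin, a human ELISA previously used on mouse serum reportedly leaves a known elevation undetected. For cholecystokinin, this raises a question that we can answer directly.

If we choose animals known to differ, only collection and detection remain under test. We therefore need about four fasted mice given an established cholecystokinin stimulus, such as oral fat, and four fasted, age-matched controls given water. Spiked plasma cannot stand in for secreted hormone. For the test to apply to our diet groups, all samples must share the same prior fast, sampling delay, cold processing and assay run. Since a diet effect may be modest, we also dilute one high sample in twofold steps to baseline.

If the expected gap appears and the steps are resolved, we accept a dietary null. Otherwise, we retest reserved plasma with a mouse-validated assay before abandoning cholecystokinin.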